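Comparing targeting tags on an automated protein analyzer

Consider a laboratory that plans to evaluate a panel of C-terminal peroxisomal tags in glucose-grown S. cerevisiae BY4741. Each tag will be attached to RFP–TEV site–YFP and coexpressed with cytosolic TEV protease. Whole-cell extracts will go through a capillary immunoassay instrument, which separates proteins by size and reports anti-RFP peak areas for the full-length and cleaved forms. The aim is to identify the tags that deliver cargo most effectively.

A capillary immunoassay measures the same thing as a western blot, namely how much reporter is intact in a pooled extract. On conventional blots of this system, PTS1 and ePTS1 are indistinguishable across protease levels. In images taken at high protease, however, ePTS1 enriches RFP in peroxisomes approximately tenfold more, and protease-free assays support that ranking.

Whether a capillary instrument would do better is an open question. Greater sensitivity could help if the blot is merely too coarse, but might not if the protease accompanies its substrate into the organelle and cuts there. Neither explanation is established. Equal peak areas therefore cannot be accepted as evidence of equal import, and the evaluation should begin with the location of RFP.

1. Include PTS1 and ePTS1 as standards. Prepare strains with CFP-fused TEV protease at 1, 12 and 140 times baseline, along with controls lacking protease.
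2. Dilute overnight cultures 1:50 in uracil-free synthetic complete medium containing 2% glucose. Incubate for six hours at 30 °C.
3. Record confocal images of living cells through a 100× objective, avoiding saturated pixels.
4. Obtain the ratio B by dividing the mean peroxisomal RFP signal by the mean cytosolic signal.
5. Rank tags by B within a single protease level. Begin with the highest, where the standards are known to separate.
6. Approximate the fraction imported before cleavage as f = Bv/(Bv + 1 − v), where v is the peroxisomal share of cell volume, about 0.0085. A ratio of 10 corresponds to roughly 8%. Re-estimate v for any strain with altered peroxisome abundance.

Closely spaced tags should be confirmed without protease, for example by VioE sequestration. Use the analyzer to verify that cleavage occurs, and select tags from the brightness ratios.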